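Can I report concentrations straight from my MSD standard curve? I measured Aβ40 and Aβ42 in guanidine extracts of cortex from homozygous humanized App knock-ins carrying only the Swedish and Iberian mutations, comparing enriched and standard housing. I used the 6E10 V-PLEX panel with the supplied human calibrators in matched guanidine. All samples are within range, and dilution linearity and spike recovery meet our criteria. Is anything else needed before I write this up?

Yes, you can report them from that curve, and no extra assay work is needed.

Additional care is called for when a mutation changes the peptide being measured. Arctic, for example, falls within the 4G8 epitope. In such a line, you would question concentrations based on ordinary calibrators and compare kits on real extracts, because the mutation's position would not tell you which was more sensitive.

Your mice carry only Swedish and Iberian. These flank Aβ40 and Aβ42 in the precursor and change how it is cleaved, leaving both peptides with the normal human sequence. Your samples and calibrators therefore present the same epitopes. You have also shown that the assay works in your extracts, so there is no reason to buy a second panel or custom standards.

Interpolate each well, multiply by the dilution factor and extraction volume, and divide by tissue mass. Average the technical replicates, then compare housing groups, accounting for shared cages. Give Aβ40, Aβ42 and their ratio, and state the kit, extraction and dilutions in your methods.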